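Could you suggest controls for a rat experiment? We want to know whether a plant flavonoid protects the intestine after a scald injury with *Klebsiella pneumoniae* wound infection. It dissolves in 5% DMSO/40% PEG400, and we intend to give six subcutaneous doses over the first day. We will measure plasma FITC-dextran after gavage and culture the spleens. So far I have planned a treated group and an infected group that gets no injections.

Add infected rats given vehicle at the same volume, site and times, and judge the flavonoid against them. In burned mice with *P. aeruginosa*, repeated injections of this mixture reduce gut leak, gut inflammation and bacterial spread by themselves. That isn't established for rats or *Klebsiella*, but if it carries over, your comparison would credit the flavonoid with it. Either the solvents or the extra fluid could be responsible, so pilot vehicle, equal-volume saline and no injections before reformulating. Claim protection only for what the flavonoid adds beyond vehicle.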